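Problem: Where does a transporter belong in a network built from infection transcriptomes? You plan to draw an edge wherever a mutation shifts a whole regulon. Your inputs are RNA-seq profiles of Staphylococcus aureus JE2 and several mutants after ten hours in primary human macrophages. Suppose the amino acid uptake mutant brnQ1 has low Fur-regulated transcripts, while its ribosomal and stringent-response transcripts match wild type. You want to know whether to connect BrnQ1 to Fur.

Likely cause: Inside these macrophages, amino acid shortage leaves this mutant broadly unable to induce genes. A regulon that wild type switches on can therefore look like a specific target. Ribosomal and stringent-response transcripts stay at wild-type levels despite the defect, so they cannot validate the edge.

Action: Test induction directly.

1. Put an unrelated reporter, such as anhydrotetracycline-inducible Cerulean, into both strains and confirm it in culture.
2. Infect macrophages. In separate wells, add 300 ng/mL inducer or vehicle for two hours, starting at one or ten hours. The late wells matter most, since the mutant still responds early.
3. Fix, permeabilize and stain with 1 µg/mL BODIPY FL vancomycin for 20 minutes.
4. Across at least ten fields per sample, divide Cerulean-positive bacteria by all stained bacteria. Compare with time-matched vehicle and wild type, expecting only about a tenth of wild-type cells to respond.

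Decision: Troubleshoot if wild type fails or the mutant never responds. If both respond late, investigate specific regulation or local environment. If only the mutant loses its response, omit the edge and annotate the strain as having a general induction defect.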